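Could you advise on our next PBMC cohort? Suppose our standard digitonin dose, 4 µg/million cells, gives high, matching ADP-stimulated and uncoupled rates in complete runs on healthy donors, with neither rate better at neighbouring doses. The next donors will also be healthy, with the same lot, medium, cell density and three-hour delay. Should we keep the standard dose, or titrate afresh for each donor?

Carrying a fixed dose into new work makes me ask how it was chosen. A setting picked on a stand-in measurement can fail on the real one, because its other effects were never examined.

For PBMCs, the troublesome stand-in is digitonin titration with succinate and ADP. The response has two phases, and the dose at its summit pulls uncoupled capacity beneath ADP-stimulated capacity.

Your dose, though, rests on the complete assay. Too little digitonin would leave the ADP-stimulated rate lagging, and too much would lower the uncoupled rate and eventually both. High, matching rates are exactly the criterion for a good dose, and you are changing none of the conditions under which it applies. Keep 4 µg/million cells and run the cohort as usual.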